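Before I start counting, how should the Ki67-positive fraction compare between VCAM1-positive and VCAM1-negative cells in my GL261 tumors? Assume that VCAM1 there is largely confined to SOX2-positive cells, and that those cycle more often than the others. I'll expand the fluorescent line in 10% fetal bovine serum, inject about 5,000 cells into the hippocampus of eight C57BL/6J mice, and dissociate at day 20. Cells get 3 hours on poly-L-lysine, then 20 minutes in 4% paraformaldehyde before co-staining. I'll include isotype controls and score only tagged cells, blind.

I start from the premises: if VCAM1 mostly marks SOX2-positive cells, and those cycle more, then selecting VCAM1-positive cells should enrich for Ki67. VCAM1 could pick out a resting minority within that population, as it does among normal neural stem cells, but that subset would have to be quiet enough to cancel the whole SOX2 advantage. Nothing given suggests this in a rapidly growing tumor line.

Next I ask what the method relies on. Brief plating followed by staining is a standard approach for freshly dissociated neural tissue, and it assumes that cells attach, keep their antigens and have little time to change state. GL261 cells attach readily, and three hours is short relative to their cycle, so Ki67 should largely reflect their state in the tumor. Surface VCAM1 is more vulnerable, because proteases can clip it. Partial loss would move some positive cells into the negative group and narrow the gap, but reversing it would take preferential loss from cycling cells. I would use a gentle digestion and check it on VCAM1-expressing cells.

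I also wonder whether serum culture or the needle wound could induce VCAM1. It does respond to inflammation, but by day 20 the acute injury has largely subsided, and the scored cells are many generations removed from the inoculum. Scoring only tagged cells excludes reactive host astrocytes and endothelium. Any lasting culture effect would limit extrapolation to spontaneous gliomas without invalidating a comparison within these grafts.

I therefore expect a higher Ki67-positive fraction among VCAM1-positive cells than among VCAM1-negative cells, compared within each mouse. The gap may be moderate, since the negative group can still contain many cycling SOX2-positive cells. That would show an association with proliferation in GL261 tumors, without establishing that VCAM1 drives it.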